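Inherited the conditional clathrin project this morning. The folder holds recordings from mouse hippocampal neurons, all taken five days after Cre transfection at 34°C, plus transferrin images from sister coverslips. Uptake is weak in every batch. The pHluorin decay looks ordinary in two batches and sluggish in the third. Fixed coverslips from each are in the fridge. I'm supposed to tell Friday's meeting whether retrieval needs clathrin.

I can't let the majority decide. Weak uptake fits either a quarter of clathrin remaining, where retrieval is nearly normal, or an eighth, where it collapses even when warm. My batches could straddle that edge.

I'll stain the stored coverslips and calculate transfected over untransfected somatic signal, subtracting background from both. Then I'll plot uptake and initial decay slope against that ratio, adding daily samples until loss reaches about 90%. Other groups disagree about this dependence, so I need to see my own curve before calling anything independent.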